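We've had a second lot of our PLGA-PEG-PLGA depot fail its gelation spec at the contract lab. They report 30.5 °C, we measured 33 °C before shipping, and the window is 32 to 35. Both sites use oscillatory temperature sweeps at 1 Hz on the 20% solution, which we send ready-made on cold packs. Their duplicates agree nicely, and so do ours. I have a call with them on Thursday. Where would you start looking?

I'd start with a systematic difference between the two methods, especially the actual sample temperature. Good duplicates show that each site is repeatable, but either could be off by 2.5 °C. A faster ramp or an unheated upper plate can make the sample lag and the gel point read high, so your 33 °C needs checking too. In a cup and bob, fast heating can also make it read low, possibly because the sensor trails the sample. That doesn't hold for every setup, so check the direction on each instrument by varying the rate.

Before Thursday, ask for their raw curves and analyse them alongside yours with one definition, since G′ onset, a fixed threshold and the crossover with G″ can differ by degrees. The onset can reflect association before a gel forms. Also ask for ramp rate, equilibration time, geometry, sensor position, gap, strain, temperature calibration and evaporation control. An unprotected edge dries and gives an early rise.

Next comes sample history, because you test fresh solution and they test it after shipping. These polymers hydrolyse in water, which can shift the transition, while freezing against a cold pack or warming in transit can leave the solution uneven. Find out how long it waited, at what temperature, and how they mixed it. Check too that yours had fully dissolved when you tested it.

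The most useful experiment is to have them return a vial, then run it beside a refrigerated retain while they test another that day. If both of yours read 33 °C and they still get 30.5 °C, it's the method or instrument. If only the travelled vials read low, it's shipping or handling. If everything reads low, the solution is changing with time. You can run the retain now, ideally checking your gap temperature with a fine thermocouple during the ramp.

On the call, propose that exchange and one written method, for example ten minutes at 15 °C, then 0.5 °C/min at 1 Hz and a strain in the linear range, with matching geometry and a solvent trap. To confirm the rate, have both sites run fresh portions at 0.2 and 0.5 °C/min and their usual rate, and use one where slowing further no longer shifts the result. Put a temperature logger in the next shipment. If the solution proves unstable, compare the vials by pH and GPC, and either set a testing deadline or ship dry polymer with a reconstitution procedure.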